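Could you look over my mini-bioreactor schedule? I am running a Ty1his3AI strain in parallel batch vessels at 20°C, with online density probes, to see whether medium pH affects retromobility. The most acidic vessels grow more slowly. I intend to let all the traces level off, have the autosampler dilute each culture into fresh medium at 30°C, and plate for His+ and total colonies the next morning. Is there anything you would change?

Trigger sampling separately for each vessel in mid-exponential growth, and plate straight away. Starting all at 5,000 cells/mL and sampling at 10⁷ matches them at about eleven doublings, provided every trace is still exponential. Once traces flatten, apparent rates can be something like sixfold lower, and a real pH effect could vanish. Drop the overnight step too: 30°C suppresses new events, but the His+ share keeps falling as cells multiply. Check doublings by viable counts, and repeat at another exponential density, since the size of this bias in your strain is unknown.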